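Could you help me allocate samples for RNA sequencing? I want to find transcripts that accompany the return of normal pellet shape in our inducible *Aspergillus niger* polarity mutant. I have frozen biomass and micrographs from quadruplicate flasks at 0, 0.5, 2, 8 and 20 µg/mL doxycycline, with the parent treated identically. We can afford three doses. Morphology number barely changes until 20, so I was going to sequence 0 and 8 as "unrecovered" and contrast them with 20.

First rebuild those labels from separate dose curves for diameter, area, aspect ratio and solidity. Your 8 µg/mL cultures may be well into recovery, and pooling them with zero would weaken the very expression differences you want.

Morphology number approximates (solidity/aspect ratio)^1.5. When healthy hyphae reappear on only parts of the surface, lost solidity can offset improved roundness, producing a false plateau.

1. Examine the micrographs at any dose where solidity dips. Decide whether the edges show new growth, injury or tracing mistakes. Patchy regrowth has only limited visual support as an explanation, so let your images decide.
2. For each flask, obtain diameter, aspect ratio and pelleted percentage (100 × pellet area / all fungal area). Subtract the parental mean at that dose, and calculate intervals across flasks.
3. Order doses by these gaps, counting solidity only if it visibly follows recovery. Note where size recovers but elongation persists.
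4. Check the order against hyphal length and length per branch in germlings on agar.
5. Sequence the least recovered, an intermediate and the most recovered dose as separate groups, each with its parental control.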